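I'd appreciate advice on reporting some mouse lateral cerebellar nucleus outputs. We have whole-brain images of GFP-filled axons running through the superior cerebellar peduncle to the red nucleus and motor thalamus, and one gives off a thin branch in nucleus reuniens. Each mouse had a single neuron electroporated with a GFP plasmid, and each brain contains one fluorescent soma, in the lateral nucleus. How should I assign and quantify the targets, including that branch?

The usual first move is to trace each axon from its soma and register the reconstruction to an atlas, and that is right here.

Reuniens labeling becomes ambiguous after AAV1-Cre is injected into the cerebellar nuclei. Virus can reach parabrachial neurons, probably along the peduncle, and their targets then look cerebellar even though the injection seems contained. Your label is a plasmid expressed in one identified cell per brain. There is no second labeled population to supply the branch, so you need no screen for parabrachial infection.

Go ahead with the reconstructions. Have a second person independently verify branch points and continuity through faint stretches, as for any single axon. Check atlas boundaries against local landmarks, especially around the small midline nuclei. Then tabulate axon length, endings and bouton-like swellings by region for each neuron.

If the branch is continuous and lies within reuniens, report it as a collateral of that cerebellar neuron. State how many reconstructed cells had one, and leave claims about functional synapses to physiology.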